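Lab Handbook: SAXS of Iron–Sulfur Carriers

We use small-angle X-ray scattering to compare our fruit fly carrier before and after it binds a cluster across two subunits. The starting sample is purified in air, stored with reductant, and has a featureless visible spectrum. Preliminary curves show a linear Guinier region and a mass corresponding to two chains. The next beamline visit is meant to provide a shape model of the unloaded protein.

Bring chelated, mutant and reloaded samples before committing to a two-chain model. Scattering cannot distinguish a natural dimer from monomers fastened at their cluster site by a colorless ion such as zinc.

1. Treat the carrier with 100 mM dipicolinic acid in 25 mM MOPS, pH 7.0, at room temperature overnight, since reductant alone leaves metal bridges standing.

2. Transfer it and an untreated control into identical degassed, reducing buffer. Measure at equal mass concentrations, where a halving of forward scattering indicates dissociation into monomers.

3. Measure a demonstrably folded mutant with alanines replacing the bridging cysteines. If it is monomeric before and after chelation, those ligands account for the pairing.

4. Rebuild the cluster in chelator-free protein using iron, sulfide and DTT without oxygen. Use anaerobic in-line gel filtration, because loading is usually incomplete. Only wild type should regain a colored dimer.

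5. Model the stripped monomer when these results coincide. Retain two chains if the dimer resists mutation and proven metal depletion. Support for the metal explanation is sparse, so check elemental content on both sides of step 1.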